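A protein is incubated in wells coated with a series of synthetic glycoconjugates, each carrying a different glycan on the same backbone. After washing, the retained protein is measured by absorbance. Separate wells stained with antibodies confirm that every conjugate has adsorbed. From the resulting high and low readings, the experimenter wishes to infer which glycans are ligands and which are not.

Well below saturation, a rough model is:

Signal ≈ carrier background + k × coated amount × usable fraction × binding strength.

Here k includes protein concentration and detection sensitivity. The usable fraction is the share of glycan displayed suitably for this protein.

Subtracting the glycan-free carrier leaves a product, which vanishes if any factor does. Antibody staining establishes only that the coated amount exceeds zero. A blank well thus cannot distinguish absent recognition from unsuitable display.

It follows that display must be varied. Coat every glycan on both polyacrylamide and human serum albumin at about 10 µg/ml, titrate the protein and compare glycans within each carrier. Binding strength depends on temperature, so run 4°C alongside the usual condition. Both synthetic displays could fail, so also examine natural material such as phenotyped saliva.

One reproducible positive, confirmed by soluble competition, establishes binding under those conditions. Averaging carriers would obscure it. A negative requires four failures with working controls and no contradiction from natural material.

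Direct evidence for carrier dependence is sparse, and accessibility is only a suspected explanation. Paired wells test whether the carrier matters for your protein.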